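Has your mutant lost only what its label says? A DNA polymerase with a loop deleted at the customary boundaries may also lack a hinge residue that positions the DNA. Its poor activity is blamed on the loop, although returning that residue alone repairs it.

Likewise, leaves silenced for the co-receptor BAK1 also accumulate less of an introduced immune receptor, possibly because BAK1 stabilises it. Their weak response can exaggerate BAK1's role in signalling. Each label names just one of two losses.

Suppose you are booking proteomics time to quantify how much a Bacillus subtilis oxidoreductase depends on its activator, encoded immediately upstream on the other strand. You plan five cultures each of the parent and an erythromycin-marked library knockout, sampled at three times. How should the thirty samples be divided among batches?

Every batch would depend on one inherited deletion, and any unlisted damage would recur throughout, masquerading as the intended effect. Like the hinge, your target sits at the edge of a cut. Like the receptor, it could become scarce for a reason you aren't testing, and you would overestimate dependence.

Your strain may be sound, but E. coli's Keio ΔyqhC strain cannot measure regulation because it also lacks the start of its target, yqhD. Before booking, map your deletion from its construction primers against the current annotation of both strands. If it enters the target or its promoter, rebuild it within the activator gene and sequence the junctions. Then run five batches, each containing both strains at all three times.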